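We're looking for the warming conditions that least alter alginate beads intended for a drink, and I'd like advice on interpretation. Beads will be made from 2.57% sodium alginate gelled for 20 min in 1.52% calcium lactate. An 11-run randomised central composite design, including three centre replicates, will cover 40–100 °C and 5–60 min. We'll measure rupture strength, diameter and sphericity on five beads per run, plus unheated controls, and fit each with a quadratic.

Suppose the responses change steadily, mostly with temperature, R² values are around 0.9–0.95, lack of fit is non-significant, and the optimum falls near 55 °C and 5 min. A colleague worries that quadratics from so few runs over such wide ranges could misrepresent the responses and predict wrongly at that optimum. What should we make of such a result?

Let's ask what a quadratic needs from the material. Response surfaces were developed for processes that change smoothly, so we would be in trouble if the beads melted or collapsed somewhere between 40 and 100 °C, as agar beads would. Calcium alginate is held together by ionic junctions that do not melt in this range. Heating causes gradual rearrangement, water loss and some chain cleavage, which fits the steady changes we see.

Could eleven runs still miss something? We fit six coefficients, leaving three degrees of freedom for lack of fit and two for pure error, so that test is weak. But to overturn the choice, we would need a sharp pocket of damage under brief, mild warming that disappears under harsher conditions. Neither the chemistry nor the trends suggest one.

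We also have an optimum on the time boundary, where predictions are less precise and the beads spend part of the treatment warming up. That could move the calculated best temperature by several degrees, but where the beads are barely changing, such a shift costs little. The unheated controls show us how small that change is.

So we can accept the result as a sound practical guide: temperature matters most, and about 55 °C for 5 minutes should leave the beads close to their unheated state. We should read it as part of a mild, short-warming region, with 5 minutes simply the shortest time tested. One batch at that setting would confirm the predicted values, and a larger design is unnecessary.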